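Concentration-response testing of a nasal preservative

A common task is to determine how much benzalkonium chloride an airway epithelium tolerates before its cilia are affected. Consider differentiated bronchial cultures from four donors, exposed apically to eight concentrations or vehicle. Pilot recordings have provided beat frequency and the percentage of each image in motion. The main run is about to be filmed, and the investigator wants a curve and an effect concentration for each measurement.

Establish which inserts survived before fitting either curve. Accepting frequency wherever active area is adequate fails because both derive from the same pixel fluctuations. Both can remain substantial, or rebound, in largely dead tissue, making the compound look safer. Moving debris is a possible but unconfirmed cause.

1. Assay the inserts you film. Collect basolateral medium for lactate dehydrogenase (LDH), record videos, wash, measure transepithelial resistance and run resazurin. Fix representative inserts for histology.
2. Calculate percent viability as 100 × (sample − blank)/(vehicle − blank), matching vehicle by donor and run.
3. Classify an insert as destroyed when low viability is supported by high LDH, barrier collapse or histological cell loss. Begin with a 50% cutoff, check it against pilot histology, and then hold it fixed. A lenient cutoff such as 10% can admit misleading videos.
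4. Interpret the assays together. Neither LDH nor resistance alone justifies exclusion. Tissue below 200 Ω·cm² may recover, and mild stress can raise resazurin signal.
5. Omit destroyed inserts from both fits, however convincing their recordings. Give them distinct plot symbols and report them as cytotoxic at each concentration.
6. Retain low active areas from survivors, because these show ciliary impairment. Fit frequency only where area exceeds the noise floor and beating is confirmed by eye. Otherwise, enter "not quantifiable".
7. If the remaining concentrations cannot support a curve, state the highest without an effect and the lowest with one.

To check the analysis, plot each video readout against viability and watch the recordings behind any rebound. Repeat the fits with 30% and 70% cutoffs and with no exclusions. Compare the effect concentration with those for LDH and resistance, since injured tissue may beat at a normal rate. The supporting evidence is narrow and no cutoff is validated, so these checks are needed in each laboratory.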